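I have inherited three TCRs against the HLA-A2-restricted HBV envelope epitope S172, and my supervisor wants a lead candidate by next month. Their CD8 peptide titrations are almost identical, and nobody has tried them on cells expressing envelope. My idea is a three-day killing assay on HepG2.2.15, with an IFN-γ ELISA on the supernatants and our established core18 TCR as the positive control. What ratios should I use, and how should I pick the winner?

The natural first move is the one you propose, but it could leave you with a convincing positive control and three wrongly rejected candidates. The core18 TCR tells you nothing about S172 display. Receptors against S172 can be silent on HepG2.2.15, which makes relatively little envelope, while recognizing other antigen-bearing targets.

Change the target list before worrying about ratios. Add HepG2-SML for higher envelope expression. For an unrelated background, transiently transfect stable HLA-A2 HeLa with full-length S containing your exact epitope. Keep HepG2.2.15, and include antigen-free HepG2 and HLA-A2 HeLa.

Use ratios spanning 1:1 to 1:50, corrected for the TCR-positive fraction. Three days suits the hepatoma cells. Keep both readouts, because HepG2-SML may be killed even when IFN-γ is weak.

For each line, ask whether at least one of your three responds in an antigen-dependent way. Only then can failure on that line eliminate another. Reactivity to antigen-free cells also eliminates a candidate. If nothing responds anywhere, suspect the targets, boost S expression and try another cell type.

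To break the tie, put the surviving TCRs into purified CD4 cells and compare function without the CD8 coreceptor. Multimer intensity is an unreliable tiebreaker.

Finally, test your lead on differentiated, infected HepaRG engineered to express HLA-A2, and arrange those cultures early. Leave hydrocortisone out once T cells are added, and end at around 48 hours because the monolayer suffers. Collect IFN-γ, ALT, HBeAg and viral DNA data. Keep DNA on a per-well basis so that T cell growth cannot skew it.

Be cautious about explaining any HepG2.2.15 miss. Low antigen with modest avidity is plausible, but background could contribute and very few receptors have been examined. You can check by titrating S in one line, then comparing both backgrounds with the same construct at matched antigen and HLA levels.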